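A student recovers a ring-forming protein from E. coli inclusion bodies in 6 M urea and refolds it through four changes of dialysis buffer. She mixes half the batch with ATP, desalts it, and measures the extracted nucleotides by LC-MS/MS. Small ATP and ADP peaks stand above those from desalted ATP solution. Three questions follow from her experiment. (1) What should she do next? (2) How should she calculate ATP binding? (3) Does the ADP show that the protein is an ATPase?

**Answer 1.** She should extract some of the protein that never received ATP, after incubating and desalting it identically, with a buffer sample alongside. Urea and dialysis do not guarantee removal of nucleotides picked up in E. coli. Those nucleotides travel with the protein, so her ATP solution cannot account for them. Probably only traces remain, but her peaks are small too. The evidence is too sparse to supply a standard correction, so each batch needs its own measurement.

**Answer 2.** She subtracts the ATP-only value from the treated protein's value, and the buffer value from the untreated protein's value, all in moles. Dividing each result by that sample's moles of recovered monomer gives total and baseline occupancy. Total minus baseline is the net gain. She reports all three and claims added binding only if the gain exceeds replicate uncertainty.

**Answer 3.** No, because the ADP may have been there from the outset. She should follow unseparated incubations over time. Turnover is (ADP formation rate in the full reaction − rate with ATP alone − rate with protein alone)/monomer concentration.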